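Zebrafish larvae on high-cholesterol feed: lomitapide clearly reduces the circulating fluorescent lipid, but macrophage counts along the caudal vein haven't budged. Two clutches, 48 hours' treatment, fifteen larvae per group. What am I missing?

Probably just time. Lomitapide quickly cuts lipoprotein output, but lipid already in the vessel wall, and the macrophages around it, can persist well beyond 48 hours. I'd consider these in order:

1. Regression is slow. Compare lomitapide started with the diet against lomitapide started after loading, imaging at two and five to seven days with daily drug renewal. If only prevention works, established deposits are probably holding the cells there.
2. The diet may not have raised counts enough to reverse. Include normal-feed siblings with and without drug. The caudal vein runs through hematopoietic tissue full of resident macrophages, so count only cells touching the vessel, blinded, over a fixed span of somites.
3. Macrophages may unload without leaving. Score lipid per macrophage and the fraction containing lipid, along with wall deposit area.
4. The tracer may overstate the lipid reduction. If it comes from the feed, reduced absorption or appetite will dim it regardless of existing stores. Check gut filling and confirm with Oil Red O.

Start by rescoring your existing images for wall and macrophage lipid, since that costs no fish. Then run the prevention comparison with about twenty larvae per group from each of three clutches, accounting for clutch in the analysis. If deposits fall but counts still don't, try a tnfa or il1b reporter to measure activation.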